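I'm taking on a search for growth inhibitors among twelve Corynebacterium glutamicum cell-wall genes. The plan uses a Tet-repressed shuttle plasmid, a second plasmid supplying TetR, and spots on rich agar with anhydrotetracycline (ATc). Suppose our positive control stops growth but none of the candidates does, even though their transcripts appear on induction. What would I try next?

The control would show only that the input is strong enough for the control. Different responders need different amounts, and one that gets too little can look entirely inactive. I'm reminded of fly gut stem cells, whose real but faint Notch signalling is invisible to a reporter that works well in their strongly signalling neighbours.

My candidates could be those faint cases. Transcript doesn't tell me that enough protein accumulates, so abandoning them might discard real inhibitors. My instinct would be to add ATc or weaken TetR expression, but in mycobacteria repression can remain incompletely lifted after both. I don't know that Corynebacterium shares the problem, so I'd test it by leaving out the repressor plasmid altogether.

I'd electroporate equal amounts of all twelve into one batch of plasmid-free cells, alongside empty vector and the positive control. The same preparations would go into uninduced TetR cells to establish DNA quality. A concealed inhibitor should give very few colonies without TetR, perhaps a thousandfold below vector if the mycobacterial figures carry over. I wouldn't trust a mere tenfold dip. I'd begin with a relative efficiency cutoff of 0.01, repeat independently, and record confirmed hits as inhibitory only under constitutive expression.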